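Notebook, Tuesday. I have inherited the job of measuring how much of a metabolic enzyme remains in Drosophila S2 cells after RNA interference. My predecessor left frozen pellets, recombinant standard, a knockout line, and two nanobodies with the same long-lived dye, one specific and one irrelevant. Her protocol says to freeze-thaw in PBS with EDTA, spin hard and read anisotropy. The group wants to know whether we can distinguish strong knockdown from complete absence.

I need a trustworthy baseline, so what else in that supernatant could slow the probe? DNA and RNA will still be there, however clear it looks, and could pass for leftover enzyme. I could subtract the irrelevant nanobody's signal, but that would leave the usable range just as narrow. I should digest first.

That means replacing the EDTA with 5 mM MgCl2 so Benzonase can work. I will try 90 minutes at 37 °C before the spin. A fly protein might not tolerate that temperature, so I will blot the soluble fraction and go colder if necessary.

I do not know how much this helps in S2 cells. Reading the irrelevant probe in buffer, treated lysate and mock-treated lysate will tell me. I will add more nuclease until nothing further changes, and only then look at scatter, autofluorescence and stickiness.

After that I can subtract the control and build a subsaturating curve in digested knockout material, with equal lysate per well. My cutoff will be 3.3σ/slope, taking σ from the scatter among digested blanks.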